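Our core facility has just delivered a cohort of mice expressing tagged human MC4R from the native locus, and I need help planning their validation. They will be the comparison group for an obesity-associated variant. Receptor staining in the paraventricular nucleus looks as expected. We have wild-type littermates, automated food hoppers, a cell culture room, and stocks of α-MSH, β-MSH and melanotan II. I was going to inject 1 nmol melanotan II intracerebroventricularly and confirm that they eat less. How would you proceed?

The most important change is to include a dose that only just works reliably in the littermates. A nanomole of melanotan II can detect a dead receptor, but an insensitive one may still respond fully. Switching to 1–2 nmol α-MSH would not fix this, since that overshoots the useful dose roughly 25- to 50-fold.

1. Select α-MSH. Mice do not make β-MSH, so a normal response to it says little about their own signaling.

2. Run concentration-response curves for mouse and human receptors in cells at matched expression, ideally reading G protein activation directly. Include an untagged human receptor, because the tag could contribute to any deficit.

3. Pilot α-MSH in wild-type mice in three- to fivefold steps to locate the lowest dependable dose. If response = maximum × dose/(dose + ED50), a k-fold potency loss shows best at √k times the wild-type half-maximal dose, ED50. For a tenfold loss, that is about three times ED50.

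4. Give each genotype vehicle, the low dose and a fivefold higher dose as a positive control. Begin with 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL. Reduced sensitivity is likely to be visible at the first and masked at the second. The evidence for these amounts is slim, so let your pilot overrule them.

5. Inject two hours before lights-off, record five hours of intake, and divide by each mouse's baseline. Test the genotype-by-dose interaction, since a significant effect in just one genotype does not prove that they differ.

A deficit at only the low dose points to lost potency. Failure at both is the time for melanotan II and trafficking checks. Raise the low dose if littermates do not respond, and reduce it if both doses act maximally in everyone. Weigh the mice too, because homozygotes can be heavier by about five weeks despite normal receptor distribution.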